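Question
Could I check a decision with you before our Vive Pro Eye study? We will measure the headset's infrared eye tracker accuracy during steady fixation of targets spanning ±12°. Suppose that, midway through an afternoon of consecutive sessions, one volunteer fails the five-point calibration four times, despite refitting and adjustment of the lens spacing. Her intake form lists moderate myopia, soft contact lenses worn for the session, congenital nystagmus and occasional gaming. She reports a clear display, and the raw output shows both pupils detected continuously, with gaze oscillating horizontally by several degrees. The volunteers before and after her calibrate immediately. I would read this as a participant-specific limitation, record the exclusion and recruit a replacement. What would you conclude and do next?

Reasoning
Four failed calibrations could come from the headset, its fit, the optics in front of the eye or the eye's own movement. A headset fault, including warming or smeared lenses over the afternoon, fits poorly because the next volunteer calibrated immediately. Poor positioning is also unlikely, since refitting and adjusting the lens spacing changed nothing and both pupils were detected continuously.

The contact lenses deserve a closer look because, besides correcting vision, they form a surface that reflects the tracker's infrared light. A drying or shifting lens could disturb those reflections while leaving pupil detection intact. Soft lenses, however, usually move only slightly, mostly with blinks, and would be expected to cause offsets or irregular jumps. They explain a sustained horizontal oscillation of several degrees badly. Myopic blur is an equally weak candidate given the clear display, and occasional gaming offers no mechanism.

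Congenital nystagmus is known clinically to produce involuntary, usually horizontal oscillations of about this size. People who have it generally perceive a stable world, so her report of a clear display is consistent. Calibration requires the eye to rest on each point, and hers very probably cannot do so for long enough. The tracker may well be recording real movement faithfully.

The remaining question is whether excluding her would flatter the device. It would matter for a claim about usability across all users. This study, though, measures accuracy during steady fixation, where target position stands in for true gaze direction. That assumption fails for her, so even a forced calibration would count real eye movement as tracker error. Retesting without her lenses or with another tracker would not alter that decision.

The proposed reading is very likely correct: this is a participant-specific limitation attributable to nystagmus. Record the exclusion with its reason, recruit a replacement and continue the sessions unchanged.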